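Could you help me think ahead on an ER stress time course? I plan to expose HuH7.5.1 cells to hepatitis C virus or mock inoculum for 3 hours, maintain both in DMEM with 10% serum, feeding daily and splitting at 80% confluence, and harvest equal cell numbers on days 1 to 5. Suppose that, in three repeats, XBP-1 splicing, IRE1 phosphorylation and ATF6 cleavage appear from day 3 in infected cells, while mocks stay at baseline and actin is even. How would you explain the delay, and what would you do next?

If attributing this response to the virus proved wrong, the likeliest culprit would be something the mocks did not share. Crowding or nutrient depletion can stress the ER after several days, but you feed daily and split at 80% confluence, and equally aged mocks stay at baseline. Infected cells might grow more slowly and be split on different days, but they would have to starve within a day of feeding while subconfluent, which is unlikely.

The step your controls see least well is the inoculum. A virus stock can carry debris and cytokines from producer cells that mock medium lacks, and even actin says nothing about that. However, such material would have to cause nothing for two days after a three-hour exposure, then activate both IRE1 and ATF6 despite repeated medium changes. Direct toxicity should appear early and fade, so this is also a poor fit.

I would read the delay as the time needed for infection to build. Viral proteins accumulate in the ER, replication remodels its membranes, and more cells become infected until the response is detectable in a bulk lysate. Day 3 is therefore a detection threshold, and individual cells may respond earlier.

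Next, measure viral RNA and core or NS5A daily, and co-stain for viral antigen and spliced XBP-1 protein to distinguish rising load per cell from a rising infected fraction. Add a sofosbuvir-treated infected arm and a UV-inactivated inoculum. I expect both to stay near baseline, showing that the response requires replication.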